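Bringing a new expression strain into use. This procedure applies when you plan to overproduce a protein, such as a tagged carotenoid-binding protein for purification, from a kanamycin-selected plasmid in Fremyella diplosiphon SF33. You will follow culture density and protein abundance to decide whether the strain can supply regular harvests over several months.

1. Passage the strain several times across a range of kanamycin doses before scaling up. Use twofold steps from 50 µg/ml down to about 1.6 µg/ml. Empty-vector tolerance is an unreliable guide: SF33 withstands 50 µg/ml with pPL2.7, yet only 3.5 µg/ml with the apcA-bolA construct. Other proteins may behave similarly, though that needs checking for each.

2. Run empty-vector and plasmid-free cells through the same series. These reveal whether sensitivity comes with your construct and which doses still select, although they won't identify a mechanism.

3. Spin down an aliquot at each passage and look for blue or pink supernatant. This catches lysis that follows a promising start.

4. Blot for your protein against the empty-vector control after the last passage, since survival doesn't guarantee expression.

5. Stay at 50 µg/ml if the strain remains healthy and overexpresses there. If it lyses while the vector control grows, adopt a lower dose that supports production and suppresses plasmid-free cells. Failing that, monitor plasmid retention at a tolerated dose or rebuild the construct.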